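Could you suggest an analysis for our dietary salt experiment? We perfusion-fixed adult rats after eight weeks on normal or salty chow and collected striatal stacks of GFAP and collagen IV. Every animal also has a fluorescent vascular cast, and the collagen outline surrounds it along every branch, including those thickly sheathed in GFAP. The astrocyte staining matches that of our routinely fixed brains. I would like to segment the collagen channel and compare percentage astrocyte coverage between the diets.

Go ahead and segment the collagen. That choice causes trouble in perfusion-fixed rat brain when heavily GFAP-wrapped stretches fail to stain for collagen IV, because the mask then loses its best-covered parts and coverage comes out low. Your collagen outline follows an independent label through exactly those stretches in both diet groups, so the ordinary analysis applies.

1. Code the files so that the analyst cannot tell which chow an animal received. Use matching striatal regions, imaging depths and ranges of vessel diameter.

2. Subtract background and threshold the collagen IV channel by one rule throughout. Fill the lumens and generate the outer vessel surface, so that the inner face of the wall is not counted. Exclude artificial end faces where vessels leave the stack.

3. Segment GFAP separately, again by a single rule. Look over both segmentations against the raw images, and keep GFAP out of any decision about where a vessel lies.

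4. Measure the offset between the collagen surface and processes that plainly rest against it. Choose your contact distance from those measurements and hold it constant for both diets.

5. Add up the areas across each rat's stacks. Calculate coverage as 100 × vessel surface area within the contact distance of GFAP / total vessel surface area.

6. Compare the diets using one value per rat. Plot the individual animals and give the difference with its confidence interval.

In your methods, state that the collagen outline was continuous along the cast, and include an overlay showing this. You need no correction factor or further perfusions. Call the outcome GFAP-positive coverage, since similar values in the two groups would not establish that the endfeet are structurally normal. If endfoot swelling becomes a question, examine it by electron microscopy.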